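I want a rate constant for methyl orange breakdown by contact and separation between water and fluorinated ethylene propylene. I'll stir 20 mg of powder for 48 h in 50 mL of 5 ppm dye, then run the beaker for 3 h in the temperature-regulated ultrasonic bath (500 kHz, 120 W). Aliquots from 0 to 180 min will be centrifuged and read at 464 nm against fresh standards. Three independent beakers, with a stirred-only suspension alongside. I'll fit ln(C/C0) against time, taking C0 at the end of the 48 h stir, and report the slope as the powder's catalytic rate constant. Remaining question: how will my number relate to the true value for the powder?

I need to ask what differs between the sonicated beaker and its stirred comparison. Ultrasound drives contact and separation at the powder, but it also acts on the water. At 500 kHz, cavitation is particularly effective at making hydroxyl radicals, and these bleach methyl orange without any solid present. The stirred suspension experiences none of this, so it cannot correct for it, and temperature regulation does not prevent it.

Could that background be small enough to ignore? The beaker holds only about 0.76 µmol of dye, or 15 µM. At this frequency and power, radical production could plausibly be of the order of a micromolar per minute, depending on how well sound couples into the beaker. Over 180 minutes, that rough estimate exceeds the dye supply many times. Even with most radicals recombining, I would expect substantial bleaching, comparable to or greater than the powder's contribution. It would also look approximately first order, so a straight plot would not warn me.

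Adsorption worries me much less. The anionic dye has little affinity for negatively charged fluoropolymer, and taking C0 after 48 hours removes that initial loss.

I also can't assume that the background will cancel exactly against dye alone, because particles can seed bubbles and alter the sound field. A similarly sized solid with weak contact electrification would help estimate that effect.

My slope will therefore overestimate the powder's rate constant, probably substantially, and could be mostly ordinary sonolysis. I would add powder-free dye, stirred for 48 hours and sonicated with the same vessel, volume, bath position and sampling schedule. I would report the difference between the two rate constants as the apparent enhancement from the powder at this loading and these acoustic conditions. If that difference is lost in the background, a lower frequency such as 40 kHz, with the same control, should reduce direct sonolysis.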